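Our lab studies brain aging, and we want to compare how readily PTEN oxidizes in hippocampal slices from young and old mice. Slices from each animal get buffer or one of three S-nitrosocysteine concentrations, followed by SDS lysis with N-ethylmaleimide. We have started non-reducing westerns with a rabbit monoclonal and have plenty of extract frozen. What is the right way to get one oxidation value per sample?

**Best answer:** Base the value on the reduced PTEN that remains. The standard calculation, oxidized/(oxidized + reduced), requires the antibody to bind both forms equally well. After S-nitrosocysteine, oxidized PTEN can become nearly invisible, so a heavily oxidized slice may score much like a resting one. A real age difference could be hidden, even with a perfect peroxide control.

1. Remove excess N-ethylmaleimide from every extract, including the buffer controls, because it would consume DTT.
2. Make three equal portions. Add vehicle to one, 20 mM ascorbate to another, and 20 mM DTT to the last. Keep them at 25°C for 30 minutes, protected from light.
3. Stop the reactions with non-reducing sample buffer containing 100 mM maleimide. Load each animal's matched portions on one gel, stain the membrane for total protein, and probe for PTEN.
4. Divide each reduced band by the stain in its lane. Call the vehicle result R and the DTT result T. The sum of the PTEN bands cannot serve as a loading control, because oxidation may lower it.
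5. For each mouse, report **percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated)**.
6. Check that T holds steady across concentrations. A decline could mean degradation, cell loss, irreversible oxidation or incomplete reduction.
7. If DTT recovery is complete, also report **percent reversibly oxidized = 100 × (1 − R/T)**. This includes resting oxidation, which could itself differ with age.
8. Compare the reductants. A band that returns with DTT but stays weak with ascorbate points to a disulfide, whereas return with ascorbate suggests an S-nitrosothiol. DTT reduces both. Verify the ascorbate on a known S-nitrosothiol before trusting a negative.

The effect is known from one monoclonal in rat smooth muscle cells, and your slices may differ. If both bands resolve and add up to the DTT signal at every concentration, the standard ratio is fine. Band loss is also uncalibrated, so avoid presenting it as absolute occupancy.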